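Is a disabled reagent necessarily an idle one? To test whether synaptic release shapes a fly neuron, researchers compare a release-blocking protein with an inactivated version. That version can slightly change branching too, possibly through leftover activity, so a subtle effect may vanish in the comparison.

Similarly, the nominally inactive DNA strand paired with the immune blocker IRS661 can suppress cytokine responses at high doses, understating the blocker's effect. A comparator that travels partway with the treatment conceals that much of the change.

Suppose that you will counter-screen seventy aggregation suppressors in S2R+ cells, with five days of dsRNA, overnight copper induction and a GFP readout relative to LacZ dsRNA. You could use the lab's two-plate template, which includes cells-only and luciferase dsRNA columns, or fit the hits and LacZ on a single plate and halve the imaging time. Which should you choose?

On the single plate, LacZ stands where the inactivated protein and control strand stood, with nothing to reveal its own activity. Non-targeting dsRNA can reduce reporter expression, perhaps through one off-target match, though the evidence is limited. Hits causing an equal reduction would be wrongly cleared. Choose the two-plate template, and accept "same as control" as "no effect" only after these steps.

1. Search both strands of each control for 19-nucleotide matches to fly transcripts, preferring controls with none.
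2. Include untreated cells and both controls on each plate, induced identically.
3. Estimate each control's per-cell intensity relative to untreated cells, with confidence intervals from independent experiments.
4. If all agree well within your tolerance, proceed. If both controls are equally low, keep a dose-matched baseline.
5. If only one is low, replace it and retest the retained hits.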